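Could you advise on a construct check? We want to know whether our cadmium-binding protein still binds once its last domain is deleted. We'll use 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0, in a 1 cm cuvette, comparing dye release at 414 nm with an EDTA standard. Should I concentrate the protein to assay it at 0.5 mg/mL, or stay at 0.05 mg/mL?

You would be putting ten times more sample into a test whose standard contains none. Extra sample brings extra interference along with extra target, and the signal can actually fall. Veterinary labs see this when testing sheep nasal swabs for mycoplasma by PCR. Tenfold diluted extracts reveal more carriers than neat ones, possibly because background DNA inhibits the reaction.

For you, target and interferent are one molecule. Protein can take the cadmium, then bind the freed TPPS and drag its absorbance toward 432 nm, where the cadmium complex absorbs. Concentrating is likely to worsen this, and you could decide that the deleted domain is essential when it isn't.

Stay at 0.05 mg/mL, but don't rely on the lower load alone, because the 414 nm peak can be hidden there too. Once the 432 nm band has developed, add SDS to 0.1% to suppress the protein's grip on the dye. Scan both constructs from 400 to 450 nm, and check that adding EDTA with each present gives the 414 nm peak. The shortened protein might tolerate detergent poorly, so if it is still negative, confirm that by calorimetry without dye or SDS.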